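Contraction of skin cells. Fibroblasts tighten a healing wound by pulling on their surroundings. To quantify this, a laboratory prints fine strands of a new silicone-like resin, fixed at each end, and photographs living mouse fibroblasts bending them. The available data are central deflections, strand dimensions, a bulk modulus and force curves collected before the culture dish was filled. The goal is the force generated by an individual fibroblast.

A printed strand's stiffness can depend strongly on whether it is wet. Slender IP-PDMS can drop to about one-sixth of its dry value upon immersion, then barely change through warming and two days of incubation. It can nevertheless remain three to eight times stiffer than calculations that ignore built-in tension.

These proportions are untested for the new resin, so probe submerged strands by AFM at their centres, along the pulling direction, and repeat over the culture period. Read each cell's force from the wet force–deflection curve. Do not exchange that curve for such calculations or scale it by them.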